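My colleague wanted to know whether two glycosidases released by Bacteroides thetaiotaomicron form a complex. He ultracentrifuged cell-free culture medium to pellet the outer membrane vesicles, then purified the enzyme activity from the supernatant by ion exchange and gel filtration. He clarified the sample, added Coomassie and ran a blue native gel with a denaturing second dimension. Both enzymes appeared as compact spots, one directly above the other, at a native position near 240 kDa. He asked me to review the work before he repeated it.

His preparation is appropriate, and he can repeat it unchanged.

Direct loading can fail when the sample is a detergent extract of outer membrane vesicles. Such extracts may smear even after clarification, possibly because solubilised lipid remains with the proteins. In that situation, dilution in 0.5% dodecyl maltoside and reconcentration on a 100 kDa ultrafilter can reveal hidden complexes. His enzymes, however, were purified from the liquid left after the vesicles had been removed. No membranes were dissolved into his sample, and his compact spots show that it resolves well. Washing would add handling and could lose small, free subunits through the filter.

For the repeat, I recommended the usual procedure.

1. Purify the enzymes from an independent culture, and keep them cold in a low-salt native sample buffer.
2. Spin out any aggregates and measure the protein in the supernatant.
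3. Add the same amount of Coomassie G-250 as before, just ahead of loading. Do not heat the sample or add SDS at this stage.
4. Run duplicate lanes beside native standards on a cold gradient gel.
5. Stain one lane and the standards. Cut out the other lane, equilibrate it in SDS buffer with reducing agent, and lay it across an SDS gel.
6. Run and stain the second dimension, then check whether the two spots again share a vertical line.
7. Confirm the identity of each spot by mass spectrometry or immunoblotting.

He should report 240 kDa as an apparent mass, since shape and dye binding also affect migration. Reproducible alignment would support a shared complex, although separate assemblies of similar size can travel together. Pulling down one enzyme and testing for the other would help distinguish those possibilities.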